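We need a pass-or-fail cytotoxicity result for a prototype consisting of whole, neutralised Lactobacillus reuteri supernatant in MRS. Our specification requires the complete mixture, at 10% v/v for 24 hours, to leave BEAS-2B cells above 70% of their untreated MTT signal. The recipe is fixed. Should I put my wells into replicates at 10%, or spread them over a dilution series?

That is a heavy exposure for a sensitive line, which usually raises the question of what is really causing the response. Injury misleads when it is attributed to something more specific, as when yeast killed by sorbitol plus pheromone are scored as having chosen one signalling pathway. Likewise, MRS alone can halve the BEAS-2B signal at about 3%, a tenth of what H69 cells need, so claims about bacterial products require dilutions well below 1%.

Your specification, however, judges the complete mixture, and broth damage counts against it as much as any other damage. It will probably fail, and that verdict would be correct. Run replicates at 10%, subtract blanks, divide by untreated cells and apply your 70% threshold.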